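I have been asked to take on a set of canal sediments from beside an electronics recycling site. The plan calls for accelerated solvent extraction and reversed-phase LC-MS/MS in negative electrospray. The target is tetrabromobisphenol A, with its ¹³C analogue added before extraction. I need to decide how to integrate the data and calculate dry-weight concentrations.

A brominated phenolic compound in sediment, with this extraction and detector, reminds me of 6'-OH-BDE 100. That compound and its label each give an extra peak a little before the parent, going by one lab's working experience, and the default there is to add both areas in each channel before taking the ratio.

My target, though, is tetrabromobisphenol A. The proposed sources of that extra peak are rearrangement of 6'-OH-BDE 100 and an isomer present in its standards. Neither applies to a different compound with its own standards and different precursor masses. Ordinary isotope dilution is the right approach.

I will add the label to weighed, dried sediment and extract it with our normal batch controls. I will identify the analyte by coelution with its label and by the confirmation transition, then divide its area by the labeled area. Calibration converts that ratio to nanograms, and dividing by dry mass gives ng/g.

I am setting up the canal batch with one integration window per channel.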